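Add the plant hormone auxin to suitably engineered yeast, and a tagged protein can vanish within an hour. A receptor links it to the disposal machinery. Make that receptor very abundant, however, and more protein may survive, possibly because target and machinery each get a receptor of their own.

Now take lung organoids, little balls of cultured tissue. Withdrawing growth signals while adding a differentiation drug gives strong markers of gas-exchanging cells, but can leave clumps too unhealthy to separate intact. Nobody knows why. In both cases, the most forceful treatment can deliver less usable result.

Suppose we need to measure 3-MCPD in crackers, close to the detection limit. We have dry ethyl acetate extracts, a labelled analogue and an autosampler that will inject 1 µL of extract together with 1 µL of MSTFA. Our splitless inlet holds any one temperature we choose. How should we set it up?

Our dial, like receptor level or differentiation pressure, is temperature, and our usable result is derivative reaching the column. Those examples warn of a peak but cannot locate it. For that we need a particular fact: MSTFA boils at about 130 °C. At the habitual 200–250 °C it probably departs with the reaction unfinished, so we could miss contaminated crackers.

Begin at 100 °C to keep the reagent in the liner, with one minute splitless and the oven at 60 °C. Going much colder hampers both reaction and transfer. Expect only around a third of full response, so add the analogue before extraction and co-inject the calibrants too. Because laboratories get differing results, test either side of 100 °C and up to 250 °C, in quadruplicate, judging by absolute area and precision.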